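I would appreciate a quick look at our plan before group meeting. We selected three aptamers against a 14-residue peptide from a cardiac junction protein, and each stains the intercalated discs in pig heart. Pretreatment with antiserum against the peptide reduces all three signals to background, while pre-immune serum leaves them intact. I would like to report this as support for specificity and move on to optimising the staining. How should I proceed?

Go ahead as planned. Antiserum blocking becomes ambiguous when an aptamer keeps staining, because the antibodies may have left its part of the peptide exposed. All three of your signals disappeared, so there is no surviving stain to explain and no reason to look for a second epitope.

Present the untreated, pre-immune and blocked sections at matching exposure settings. Describe the staining as consistent with recognition of the intended protein, without claiming that blocking proves exclusive binding. Then titrate each aptamer and choose the one with the best signal over background.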